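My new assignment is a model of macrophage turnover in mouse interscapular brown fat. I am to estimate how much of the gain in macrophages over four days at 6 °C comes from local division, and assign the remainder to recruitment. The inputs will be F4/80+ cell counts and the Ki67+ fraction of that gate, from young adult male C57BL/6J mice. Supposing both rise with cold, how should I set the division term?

Such numbers come from pooling every cell that stains for one marker. In this tissue at day four, new macrophages accumulate, yet dendritic cells hold most of the immune proliferation transcripts. The monocyte-derived subset expands and expresses Adgre1, the F4/80 gene. It likely supplies most of the gate's cycling, although its surface F4/80 isn't established. My model could therefore credit macrophages with another cell's divisions, and the recruitment remainder would inherit the error.

I need the cycling cells identified before I fit anything. I'll request single-cell RNA sequencing and separate monocyte-derived dendritic cells (Cd209a) and type 1 dendritic cells (high Irf8, Naaa) from resident (Folr2, Mrc1) and lipid-handling (Trem2, Gpnmb) macrophages. Overlaying Adgre1 with Birc5 and Mki67 will show which clusters are cycling.

Until then, both input columns are headed "F4/80+ myeloid cells", and I won't use them to explain the macrophage gain. Only cycling in identified macrophages goes into the division term.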